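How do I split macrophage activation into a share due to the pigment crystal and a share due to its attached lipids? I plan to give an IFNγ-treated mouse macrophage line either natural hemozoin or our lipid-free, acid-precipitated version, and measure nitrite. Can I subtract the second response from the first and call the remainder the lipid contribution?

Your crystal-only control has no measured size. Loosely controlled precipitation gives nanocrystals, which beat parasite-sized synthetic crystals per microgram in at least one such line, so your remainder could change with the batch. Natural pigment can still exceed unsized precipitates, but that alone doesn't implicate lipids.

Acidify slowly with stirring, verify 0.8–1.0 µm crystals by electron microscopy, and compare with natural pigment at matched heme. Report the remainder, whatever its sign, as a natural-versus-synthetic gap, and add delipidated natural pigment before assigning lipids a share.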